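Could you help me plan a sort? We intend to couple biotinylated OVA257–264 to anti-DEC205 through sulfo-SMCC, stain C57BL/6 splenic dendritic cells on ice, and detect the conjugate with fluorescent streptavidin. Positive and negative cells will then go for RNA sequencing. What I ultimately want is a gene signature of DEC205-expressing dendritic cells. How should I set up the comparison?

Your streptavidin signal will arise in two ways. The antibody binds DEC205, mainly on CD8α+ cells, and the coupled peptide binds cells independently of DEC205, even on ice. CD8α− cells will therefore stain too, though less brightly, and your positive gate will mix the populations you want to compare. Deeper sequencing won't repair that.

Change the reagent before sorting. For a receptor signature, dye-labelled anti-DEC205 is enough. If the reagent must carry antigen, use a genetic fusion with full-length ovalbumin, or couple the 36-residue peptide containing OVA257–264 and OVA323–339. Both eliminate the stray staining. Leave CpG off, because it brings a binding route of its own.

To confirm an antigen-carrying reagent, stain both subsets on ice at 30 nM alongside bare antibody and an isotype with identical cargo. Give a duplicate tube 100 µg/ml unlabelled anti-DEC205 15 minutes earlier, and expect complete blockade. Set the positive gate against that tube, sort each mouse separately, and derive the signature from paired positive and negative fractions.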